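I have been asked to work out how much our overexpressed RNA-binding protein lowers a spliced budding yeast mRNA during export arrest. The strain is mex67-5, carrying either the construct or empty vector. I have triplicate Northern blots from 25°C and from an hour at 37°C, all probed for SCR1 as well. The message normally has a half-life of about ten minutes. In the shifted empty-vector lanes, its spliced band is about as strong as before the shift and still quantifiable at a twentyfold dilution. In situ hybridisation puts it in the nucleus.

Does the control leave me room to see a drop? Transcripts trapped in the nucleus can be degraded by the exosome, which empties the control lane and hides whatever the regulator does. When that happens, the remedy is to use mex67-5 rrp6Δ and harvest while spliced RNA is still plentiful.

Here, though, the blocked control has kept its spliced band. Leftover cytoplasmic message is an unlikely explanation, since six half-lives leave roughly 2%, and the signal is nuclear. Reports of how much retained RNA gets destroyed are mixed, so the thing to check is one's own empty-vector lane, and mine passes. I have no reason to delete RRP6.

I will use the blots I have. For each lane, I will divide the spliced signal by SCR1 to get S, staying within the linear range. Repression is 1 − S(construct)/S(empty vector), with temperature and time matched. I will report the shifted value and its replicate spread beside the 25°C value, because the protein was already being made before export stopped.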